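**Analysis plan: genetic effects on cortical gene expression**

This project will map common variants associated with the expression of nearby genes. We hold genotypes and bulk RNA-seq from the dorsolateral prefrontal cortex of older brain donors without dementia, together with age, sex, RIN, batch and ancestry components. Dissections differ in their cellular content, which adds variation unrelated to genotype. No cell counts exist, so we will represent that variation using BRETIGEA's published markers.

**Default covariates.** We will adjust for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Taking the package's full output would add oligodendrocyte progenitors (OPCs), whose markers are nearly uncorrelated in aged cortex. Their score is produced regardless and varies with marker choice.

**Confirmation.** Before testing any variant, we will calculate the median between-marker Pearson correlation for the 100 highest-ranked genes of all six types. We anticipate approximately 0.1 for OPCs and at least about 0.4 for the rest, although neither value is a validated threshold.

We will also generate 100 sets of estimates from random selections of 50 of the first 500 markers (25 of 250 for OPCs) and correlate the sets. Any type lacking both coherence and stability will be omitted. OPCs will be restored if they show both.

**Model.** Normalized expression, with no prior covariate removal, will be regressed on allele dosage, ancestry, age, sex, RIN, batch and the retained SVD scores.

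**Sensitivity.** The cost of including an OPC score is unknown, so we will report how the lead associations change when it is added.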